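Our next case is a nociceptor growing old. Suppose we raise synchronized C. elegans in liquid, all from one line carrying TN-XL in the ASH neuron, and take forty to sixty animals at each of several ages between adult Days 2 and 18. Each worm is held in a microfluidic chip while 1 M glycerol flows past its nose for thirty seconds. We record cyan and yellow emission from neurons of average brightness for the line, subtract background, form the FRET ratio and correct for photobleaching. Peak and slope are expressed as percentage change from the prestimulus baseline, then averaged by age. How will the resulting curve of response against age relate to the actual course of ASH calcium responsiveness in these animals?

A worm in this experiment goes from swimming in culture to swimming in buffer, is confined in a channel, and then meets excitation light and glycerol. Because it was raised in liquid, the transfer is a modest change. Time off food can modulate ASH, and both touch and blue light can excite it, but loading takes minutes and those transients subside during an ordinary settling period under illumination. To reshape the curve, handling would have to affect ages very differently and rival the response to 1 M glycerol, which is a strong stimulus. With a stable prestimulus baseline, that is unlikely. Adaptation during the thirty seconds matters little to the initial slope and peak.

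Inside the neuron, the amount of TN-XL could change with age and masquerade as altered function. However, each sensor molecule responds to the calcium around it, and doubling the number of molecules raises cyan and yellow emission together. The ratio cancels that factor, and the response is then referred to the cell's own baseline. An artefact would require enough extra sensor to change calcium buffering substantially, or so little that residual background dominated. Using one line, choosing neurons of average brightness and subtracting background make either extreme unlikely.

By Day 18, some of the cohort will have died, so the oldest recordings come from survivors. This limits inference about any individual's trajectory, but it does not distort the description of animals alive at that age.

The curve should therefore track the actual course of ASH calcium responsiveness to glycerol in these animals, with substantial rises or declines reflecting real changes in the response. It is a population average in sensor units, so the percentages need not be proportional to calcium concentration.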